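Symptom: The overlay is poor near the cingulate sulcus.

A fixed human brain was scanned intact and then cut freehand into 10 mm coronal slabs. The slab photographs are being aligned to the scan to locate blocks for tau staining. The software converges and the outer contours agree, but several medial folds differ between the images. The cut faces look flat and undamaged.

Run a separate registration with each hemisphere's 3D mask, then merge them using T = wT_left + (1 − w)T_right. Ramp w smoothly from one on the left to zero on the right. Conclude each registration by jointly refining in-plane and through-plane shifts at sparse control points. Leave room for 6 to 7 mm of depth, as 3 mm can be too tight.

Even a flat face can span different MRI levels, probably because the halves slip while the fissure gapes or narrows. One smooth sheet misses that jump. Evidence for merging is qualitative, so test it on independent medial landmarks.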